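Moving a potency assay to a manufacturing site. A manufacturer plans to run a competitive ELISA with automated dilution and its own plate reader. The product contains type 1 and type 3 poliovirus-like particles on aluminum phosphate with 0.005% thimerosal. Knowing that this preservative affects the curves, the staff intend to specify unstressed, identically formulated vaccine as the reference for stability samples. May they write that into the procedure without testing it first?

They may not. The preservative does cut the maximum signal and change the slope of unheated samples, and automation still delivers it to the plate. Matching the formulation is a sensible opening move that has to earn acceptance through recovery.

Qualification starts with one plate of diluted antigen-free placebo and unstressed product at full and half strength, all made with and without thimerosal. A suppressed placebo reveals assay interference. Where only the product responds, the particles may have been altered, and this needs investigating.

Next, the staff fit a four-parameter logistic curve to the proposed 4 °C reference and carry its asymptotes and slope over to the known samples. Relative potency is 100 × reference EC50/sample EC50. They should also run unpreserved product against its own reference, because a matched reference masks losses it has itself undergone. The two references reveal such losses only when compared free of interference.

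The manufacturer should approve the procedure if recovery is 80–120% and relative standard deviation does not exceed 20%, and otherwise explore removing thimerosal or making it uniform across wells.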